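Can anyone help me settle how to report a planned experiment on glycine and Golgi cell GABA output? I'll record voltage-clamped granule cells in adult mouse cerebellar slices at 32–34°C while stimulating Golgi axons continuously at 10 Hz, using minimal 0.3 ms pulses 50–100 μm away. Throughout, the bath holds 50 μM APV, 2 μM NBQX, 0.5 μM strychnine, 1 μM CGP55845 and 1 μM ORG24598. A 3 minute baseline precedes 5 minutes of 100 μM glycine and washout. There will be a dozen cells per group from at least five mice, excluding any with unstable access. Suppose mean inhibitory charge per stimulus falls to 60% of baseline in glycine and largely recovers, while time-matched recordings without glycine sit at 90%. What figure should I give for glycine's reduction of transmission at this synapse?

Charge per stimulus, averaged over all trials including failures, measures the overall strength of transmission. During sustained 10 Hz stimulation it can drift downward through depression and rundown, and your time-matched recordings measure how much would have been lost anyway. Glycine's effect is therefore the response in glycine relative to that control at the same time.

Report a reduction of about 33%, since 0.60 divided by 0.90 is 0.67. The raw 40% fall includes the drift, while subtracting the two values gives 30 percentage points of baseline, a different quantity from the fraction of transmission lost. Substantial recovery on washout supports a reversible action of glycine.

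You could write: "Glycine (100 μM) reduced evoked inhibitory charge by approximately 33% relative to time-matched controls (60% versus 90% of baseline), and the effect largely reversed on washout."

Use the same analysis window for both groups, give the numbers of cells and mice, and calculate a confidence interval for the ratio that includes the variability of both groups and the clustering of cells within mice. A mixed model or hierarchical bootstrap would do this. State the 10 Hz stimulation, temperature and bath antagonists alongside the figure, including the GlyT1 inhibitor, as these define the conditions to which it applies.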